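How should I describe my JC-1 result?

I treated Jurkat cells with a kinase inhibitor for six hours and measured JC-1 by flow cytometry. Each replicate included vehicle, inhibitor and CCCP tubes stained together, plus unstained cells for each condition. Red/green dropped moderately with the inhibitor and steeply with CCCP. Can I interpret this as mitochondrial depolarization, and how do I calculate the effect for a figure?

Yes, the usual interpretation applies. JC-1 loses its directional meaning when a known depolarizer fails to lower the ratio. That can happen in the alga Prototheca wickerhamii, where limited evidence shows CCCP raising it. Your CCCP tubes, stained alongside your Jurkat samples, fell just as they should, so you can go ahead.

1. Gate out debris and doublets, and apply the same gates and compensation to every sample.
2. Subtract the matching unstained signal from each channel. This accounts for any background fluorescence from the cells or inhibitor.
3. Calculate R = corrected red/corrected green for each tube.
4. Within each replicate, calculate F = R(inhibitor)/R(vehicle), and do the same for CCCP. Plot the individual values with their average and spread, with vehicle set at 1. F describes fluorescence, so do not present it as the fraction of voltage remaining.
5. Look at red and green separately. Depolarization typically reduces red, often with a gain in green.
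6. Check membrane integrity with propidium iodide in a separate aliquot at the same dose and six-hour time point, since permeabilized cells may stain differently. DCFH-DA in another aliquot can show whether oxidation accompanies the change, and electron microscopy can reveal structural damage if that matters to your question. Neither measures the direction of a potential change.
7. To make the conclusion firm, confirm it with another potential-sensitive probe, such as TMRE under nonquenching conditions, with its own CCCP control.

With the data already in hand, you can write: "The inhibitor lowered the JC-1 red/green ratio to X times the vehicle value, consistent with mitochondrial depolarization. CCCP lowered the ratio as expected." Show CCCP in the same panel so that readers can see how the dye responded in your cells.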